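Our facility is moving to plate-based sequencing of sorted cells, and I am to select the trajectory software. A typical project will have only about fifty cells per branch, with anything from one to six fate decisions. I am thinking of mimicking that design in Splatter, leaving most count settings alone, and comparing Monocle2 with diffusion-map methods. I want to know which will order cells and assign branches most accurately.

The usual approach is to take the best average score on Splatter, but that can select an advantage that vanishes on other trees. At largely default settings, Splatter embeddings often bring endpoints and branchpoints near earlier segments. Monocle2's pseudotime deteriorates as these short-circuits increase, while diffusion maps hold up. On sparse PROSSTT simulations, tools using Monocle2's DDRTree embedding overtake them on more complex trees, apart from the very largest. Diffusion maps assign branches best on both. I should check for that reversal with our thinly sampled plates.

First, and most important, I will run every tool on both simulators, with identical bifurcation ranges and fifty cells per branch. That shows whether the ranking depends on the simulator, without explaining why.

Second, I will retain N + 1 dimensions for N branches. This is workable but not shown to be best, and spare dimensions might add noise.

Third, I will report pseudotime and branch accuracy at each bifurcation count, listing Splatter trees above four separately. That precaution is incomplete, since DDRTree tools assign branches worse even on small Splatter trees than on PROSSTT.

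Fourth, before dropping trees or trusting a win found only on short-circuited ones, I will locate the overlap. Insufficient divergence is the likely explanation, but it is only partly tested, and discarding trees could conceal a real weakness. In several simple and complex trees, I will divide the gaps between non-adjacent branches in the noise-free means by branch length, then compare with matched trees built to diverge. Much smaller gaps mean I regenerate those trees or report them separately. With similar gaps, I keep them and count nearest-neighbour links between non-adjacent branches in normalized counts and each embedding. Excess links implicate noise or embedding, without proving that the overlap lowers accuracy.

I will adopt a tool that leads on both simulators, and count a win on short-circuited trees only if their noise-free branches are well separated.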